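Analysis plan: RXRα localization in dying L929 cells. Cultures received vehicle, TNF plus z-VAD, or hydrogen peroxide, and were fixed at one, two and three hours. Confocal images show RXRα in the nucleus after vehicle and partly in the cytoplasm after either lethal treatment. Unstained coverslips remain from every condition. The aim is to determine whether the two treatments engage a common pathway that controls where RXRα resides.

Declaring a common pathway now could mistake general protein escape for regulation, since one stimulus may release RXRα selectively and the other indiscriminately. We will therefore stain the paralog RXRβ in every condition, first confirming that it is nuclear at rest. In unruptured cells, we will divide each protein's background-subtracted cytoplasmic signal by its whole-cell signal and judge shifts against variation among vehicle replicates. Each treatment gets its own verdict: selective relative to RXRβ if only RXRα moves, and not RXRα-specific if both move. Only selective release will proceed to pathway testing.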